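In bulk-segregant mapping of reporter expression in budding yeast, three meioses before sorting reveal considerably more loci than one, and two extra sorts do not make up the deficit. Extra sorting strengthens signals and can add small-effect loci, but leaves most peak locations and directions unchanged. It is usual to cross once, sort the extremes and add sorts for power. Reading the resulting peaks as a count of the underlying loci is unsafe.

Give extra meioses priority, at the cost of two more mating and sporulation cycles. Sporulate hybrids on potassium acetate to at least 50%. Digest with 200 µL of 0.3 mg/mL 100T zymolyase for one hour, wash, and vortex in water for two minutes to stick spores to the tube wall. Rinse gently, then sonicate for 10 seconds in 0.02% Triton-X. Mate overnight on YPD and repeat, without selecting on the trait, for three meioses in total.

Collect over a million haploids of one mating type, gate the middle 80% by size, and sort 100,000 cells from each 5% tail of size-corrected fluorescence. If time allows, regrow for 20 hours and re-sort each pool in its own direction, twice. Sequence the pools and call peaks from their allele-frequency differences. Include a random sort that ignores fluorescence to estimate the false discovery rate.

Linked alleles tend to be inherited together, so selection acts on a block's net effect, and further meioses shorten the blocks. A possible explanation for the added loci is that neighboring alleles with opposing effects cancel until recombination separates them. Alternatively, extra meioses may mainly split broad peaks in regions already detected. The advice holds under either explanation.

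Results differ between labs, so check the gain in your own cross by sorting and sequencing one- and three-meiosis populations the same way. Keep the extra meioses if they give clearly more peaks at the same false discovery rate, and otherwise spend the time on sorting or replicates.

The gain applies to a TDH3 promoter-YFP reporter in haploid Saccharomyces cerevisiae grown in YPD, with M22, YPS1000 or SK1 crossed to a BY parent engineered for better sporulation and fewer petites. For other traits, media, crosses or organisms, treat three meioses as a starting point rather than a guaranteed gain or a known optimum.

By default, run three meioses before sorting, keep a one-meiosis population for comparison, and spend the remaining time on extra sorts.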